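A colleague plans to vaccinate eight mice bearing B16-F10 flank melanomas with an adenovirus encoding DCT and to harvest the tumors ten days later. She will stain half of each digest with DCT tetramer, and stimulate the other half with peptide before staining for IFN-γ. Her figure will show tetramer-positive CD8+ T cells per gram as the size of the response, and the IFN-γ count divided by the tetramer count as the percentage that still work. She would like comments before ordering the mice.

That figure would show too small a response and make impaired cells look healthy. In these tumors, tetramer finds fewer DCT-specific cells than IFN-γ staining does, so her percentage can be expected to exceed 100. Yet the responders need more peptide than their counterparts in blood or spleen, make less IFN-γ each, and less often produce TNF-α or degranulate.

Her two stains should stay, with a third aliquot that receives no peptide so that she can subtract background. She should draw her gates wide enough to include CD3-low and CD8-low cells. The two counts then belong next to each other, with neither labeled as the total.

The most important change is to how she measures function. She should collect spleen and blood from each mouse and compare IFN-γ intensity, TNF-α and CD107a among the IFN-γ-positive cells of all three tissues. For sensitivity, she should run tenfold peptide dilutions, scale each sample to its own response at 1 µg/mL, and confirm a plateau. I recommend going ahead with these comparisons in place of the percentage panel.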